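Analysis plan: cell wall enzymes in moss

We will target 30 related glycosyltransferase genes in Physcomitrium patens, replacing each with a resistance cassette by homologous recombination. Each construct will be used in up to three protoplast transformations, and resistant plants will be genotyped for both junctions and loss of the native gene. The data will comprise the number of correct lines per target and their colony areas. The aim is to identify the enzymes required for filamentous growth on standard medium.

Any target that yields no correct line will be scored as undetermined and excluded from the essential total until independent genetic evidence resolves it. Three transformations protect against bad luck, but they share one construct and one locus. Because these enzymes probably overlap in function, technical failures may outnumber lethal deletions.

We will estimate the technical failure rate, f, by putting genes with known viable knockouts through the same workflow. We will report its confidence interval, since a small control set gives only a rough value. The number of unrecovered targets will be compared with 30 × f. Assuming essential genes always fail, we will also calculate the chance that a failed target is essential, p / [p + (1 − p)f], across plausible essential fractions p.

Unresolved targets will be checked for verified published knockouts, then tested by inducible excision alongside mock-treated controls. "Essential" will require confirmed gene loss that halts growth, ideally in independent lines. Verified mutants that keep growing will be called dispensable under these conditions, with colony area reported separately.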